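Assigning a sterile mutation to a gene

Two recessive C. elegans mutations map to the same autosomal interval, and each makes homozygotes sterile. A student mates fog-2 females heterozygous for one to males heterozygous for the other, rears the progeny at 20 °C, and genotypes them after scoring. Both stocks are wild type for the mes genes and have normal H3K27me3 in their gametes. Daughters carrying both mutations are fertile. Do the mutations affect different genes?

A hasty report of fertile progeny would wrongly dismiss sperm H3K27me3 if the sperm lacked that mark and the mothers were not sensitized. That sterility reportedly needs mes-3/+; fem-2(ts) mothers, feminized at 24 °C with progeny reared at 15 °C, and fog-2 is an unvalidated replacement. Here, however, the sperm are normally marked, and fog-2 merely prevents selfing. Read the complementation test in the ordinary way. Daughters carrying both mutations are fertile, so the mutations complement and most likely affect different genes.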